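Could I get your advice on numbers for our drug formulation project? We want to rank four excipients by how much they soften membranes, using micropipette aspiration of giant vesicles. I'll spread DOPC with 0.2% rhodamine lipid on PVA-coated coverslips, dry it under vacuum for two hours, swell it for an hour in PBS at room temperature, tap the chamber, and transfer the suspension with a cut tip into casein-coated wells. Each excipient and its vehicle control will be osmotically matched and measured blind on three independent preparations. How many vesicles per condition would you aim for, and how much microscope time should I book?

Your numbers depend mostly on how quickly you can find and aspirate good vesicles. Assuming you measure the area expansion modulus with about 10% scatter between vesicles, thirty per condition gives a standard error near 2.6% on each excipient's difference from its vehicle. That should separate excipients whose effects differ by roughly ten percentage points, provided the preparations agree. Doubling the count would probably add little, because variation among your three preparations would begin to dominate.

Each of those thirty must be an isolated sphere, so what actually comes off the film when you tap? General principles won't tell you, and this part rests on only a small amount of experimental evidence. Tapping frees separate vesicles in low-salt buffer, but in PBS they usually form packed hemispheres on the PVA and come away in bunches that are unsuitable for aspiration.

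I would change the harvest first. Start with just 5 µl of 1 mg/ml lipid across a circle 22 mm wide, so that the vesicles grow apart. Replace the tap with gentle pipetting of 200 µl of buffer just above the surface, then transfer with your cut tip. Try one coverslip and look in the well. If the rhodamine shows clumps of touching rings, reduce the lipid further.

Once single vesicles are easy to find, measure ten per condition per preparation, giving 240 across four excipients and four vehicles. At roughly fifteen minutes each, that is sixty hours, so book about eighty including setup.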